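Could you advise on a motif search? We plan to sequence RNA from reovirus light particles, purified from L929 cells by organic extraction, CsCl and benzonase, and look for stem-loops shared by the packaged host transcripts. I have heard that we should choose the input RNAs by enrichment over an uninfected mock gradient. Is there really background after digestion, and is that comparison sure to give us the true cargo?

Yes, the background is real, and yes, that comparison should be your default. Uninfected L929 material gives host reads at the light-band position with no capsids present. Searching everything that survives digestion risks finding motifs shared by the background.

What you get is a candidate list, with no guarantee of enclosure. Nonselectively packaged RNA can be missed, and background peculiar to infection can pass.

For each replicate, process 2 × 10^8 infected cells and as many uninfected cells identically. Draw 250 µL from the mock gradient at the height of the band. In edgeR, retain genes exceeding 1 count per million (CPM) in two or more samples. Select those enriched at least eightfold over mock, with adjusted p < 0.01 and mean log2 CPM above 0.5 in the light particles. Verify them by RT-qPCR on equal volumes of both fractions, and sequence total RNA from both cultures at harvest to spot transcripts that are merely induced.

Run the motif search on the verified set, and leave rRNA out unless you obtain direct evidence that it is enclosed.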